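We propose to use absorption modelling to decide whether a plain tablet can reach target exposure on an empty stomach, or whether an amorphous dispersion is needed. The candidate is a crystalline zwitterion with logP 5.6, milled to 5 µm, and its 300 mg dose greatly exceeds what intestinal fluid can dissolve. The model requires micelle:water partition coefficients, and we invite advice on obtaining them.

This decision will rest on numbers transferred from an artificial fluid to a natural one. A partition coefficient belongs to a solute and two phases together. If the laboratory phase has a different makeup, even a precise measurement can describe the wrong system.

The default choices, FaSSIF and FeSSIF, build micelles from bile salt and phospholipid, whereas intestinal micelles also contain fatty acids. One might think that leaving out lipid is conservative, yet oleic acid can cut a lipophilic zwitterion's fasted solubility by about half, while raising or lowering fed solubility according to pH. Support for this is limited to one compound. If yours behaves similarly, the model would flatter the plain tablet, understate its dependence on food, and encourage you to drop a dispersion that you need.

I recommend four media. Use 3 mM taurocholate with 0.75 mM phosphatidylcholine for the fasted base, and five times both for fed. Make a second version of each with oleic acid and cholesterol, at 0.53 and 0.027 mg/mL fasted and 6.5 and 0.72 mg/mL fed. Measure fasted media at pH 6.5 and fed at pH 5, 6.5 and 7. Fit the standard and supplemented pairs independently, simulate the tablet with both, and base the provisional formulation choice on the supplemented set.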